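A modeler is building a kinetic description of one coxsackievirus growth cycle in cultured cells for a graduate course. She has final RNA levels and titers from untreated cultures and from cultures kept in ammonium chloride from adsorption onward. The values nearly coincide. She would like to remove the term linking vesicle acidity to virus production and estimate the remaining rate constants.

Each yield reflects a whole exposure history. Write it as Y(s), where s is when dosing begins, and define E(s) = log10[Y(s)/matched control].

Her data establish E(0) ≈ 0. Deleting the term predicts E(s) ≈ 0 everywhere, which would follow if longer exposure always had at least as much effect. Yet a first dose during exponential growth can inhibit far more.

She must therefore measure E with closely spaced starts before, within and after the rise, using one harvest time. She should delete the term and refit only if E stays near zero with vesicles verifiably neutralized.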